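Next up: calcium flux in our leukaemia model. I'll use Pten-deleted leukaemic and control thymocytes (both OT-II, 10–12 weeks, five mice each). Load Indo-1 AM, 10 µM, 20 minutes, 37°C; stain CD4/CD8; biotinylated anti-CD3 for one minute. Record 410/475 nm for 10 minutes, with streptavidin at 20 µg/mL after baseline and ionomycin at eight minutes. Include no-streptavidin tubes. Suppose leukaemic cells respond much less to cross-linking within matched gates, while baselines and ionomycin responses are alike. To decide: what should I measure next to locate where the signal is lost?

I'm starting from what this assay relies on in normal lymphocytes: dye loading, releasable calcium and surface CD3 to cross-link. Similar baselines and ionomycin responses make a loading failure unlikely. Matched CD4/CD8 gates don't guarantee equal receptor density on leukaemic blasts, though, so that is the first place the signal could disappear.

Could OT-II itself create the difference? Early receptor expression does alter thymocyte development, but both groups carry it, the gates roughly match stage, and anti-CD3 bypasses antigen specificity. It would take a large transgene effect confined to leukaemic cells, and nothing here suggests one. I'd treat the reduced response as real.

I would next measure surface CD3 and TCRβ, including Vα2/Vβ5, on unstimulated aliquots, alongside phospho-ZAP-70 and phospho-PLCγ1 at roughly zero, one, two and five minutes after the same cross-linking. Low receptor with normal responses at matched density would place the loss at the surface. Normal receptor with weak ZAP-70 phosphorylation would point to Lck or CD3ζ, while normal ZAP-70 with weak PLCγ1 would implicate LAT, SLP-76 or Itk. If all are intact, I'd compare anti-CD3 and thapsigargin in calcium-free medium, then restore calcium, separating store release from the entry channels that ionomycin can bypass.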